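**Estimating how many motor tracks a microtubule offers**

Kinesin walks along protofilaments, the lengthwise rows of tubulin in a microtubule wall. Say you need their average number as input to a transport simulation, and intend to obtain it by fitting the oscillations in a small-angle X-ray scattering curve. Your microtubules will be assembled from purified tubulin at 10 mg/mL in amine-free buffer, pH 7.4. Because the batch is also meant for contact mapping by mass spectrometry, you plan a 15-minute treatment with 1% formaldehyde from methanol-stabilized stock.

A quick fit would give your simulation a track count from damaged material. In purified microtubule solutions, 1% formaldehyde disrupts the assemblies within 10 minutes, degrading the oscillations from which you infer diameter and protofilament number. Mass spectrometry offers no assurance, since most links can still agree with the known structure.

1. Reserve some untreated microtubules at the same concentration and temperature.
2. Dissolve the cross-linker bis(sulfosuccinimidyl)suberate, or BS³, in your amine-free pH 7.4 buffer just before use.
3. Add it to 10 mM in place of formaldehyde and incubate for 30 minutes.
4. Stop the reaction with Tris-HCl, pH 8, at a final 20 mM.
5. Record scattering from both portions and subtract their matching buffers.
6. Overlay the curves. Reject the treated portion if its oscillations fade or its intensity rises at scattering vectors below about 0.5 nm⁻¹.
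7. If they agree, fit the diameter and estimate protofilament number as π times the mid-wall diameter divided by the spacing between protofilaments at that depth.

*"How much can I trust BS³, and what if my curves still disagree?"*

At this dose it keeps scattering from 10 mg/mL microtubules essentially unchanged for an hour. That establishes overall shape only, so run a motility assay if you also intend to put motors on them.

If the curves disagree in your buffer, try 0.1% formaldehyde (33 mM) for no longer than 20 minutes. This largely preserves microtubule scattering, but gives severalfold fewer identified links than 1%, and longer exposure alters the assemblies. Compare it with untreated and matching methanol-only portions at 10 minutes and at the end. If methanol alone changes the curve, repeat with methanol-free stock. If no treatment passes, postpone the contact map and take the simulation's track count from the untreated microtubules.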